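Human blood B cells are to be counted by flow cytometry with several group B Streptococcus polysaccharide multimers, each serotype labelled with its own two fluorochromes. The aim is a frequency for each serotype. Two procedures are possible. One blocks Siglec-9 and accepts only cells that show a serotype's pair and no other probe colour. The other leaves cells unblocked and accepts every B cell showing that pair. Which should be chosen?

Choose the first, for reasons that follow from how a cell acquires its colours.

Two-colour labelling rejects cells that bind just one fluorochrome. Anything that binds the polysaccharide, however, collects both versions, whether or not it is a B cell receptor. With these sialylated probes, a substantial population binds several serotypes, partly through Siglecs and especially Siglec-9.

For serotype A, the double-positive count is therefore D = E + M, where E counts cells with only A's pair and M counts cells with that pair plus other probe colours. Reporting D overstates the single-serotype count by M. Requiring every other probe channel to be negative removes M outright, which makes the gate the decisive step.

Blocking reduces multi-serotype binding but can leave some behind. Apply 10 µg/mL anti-Siglec-9 after Fc blocking and surface staining, then 2.5 µg/mL multimers for 30 minutes on ice. Since E already excludes M, it may or may not change. Find out by comparing unblocked, isotype-treated and blocked portions of one sample.

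Report E divided by total B cells, and give multi-serotype cells separately.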